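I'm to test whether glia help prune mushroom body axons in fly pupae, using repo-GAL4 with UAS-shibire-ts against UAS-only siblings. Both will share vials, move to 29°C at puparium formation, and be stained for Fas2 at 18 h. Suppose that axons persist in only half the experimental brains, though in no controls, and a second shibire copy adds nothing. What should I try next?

Heat damage is the obvious worry, but the controls get the same heat in the same vials.

What they don't get is the driver, a long-kept tool that I'm assuming is inert. Such material can supply a signal before any treatment is applied. Protein grown in bacteria, for instance, can bear phosphate, probably from host enzymes, and look like the target of a kinase that never touched it. If my driver holds up pruning, I'd be trying to strengthen a shibire effect that may not exist.

At neuromuscular junctions, repo-GAL4 alone can block dismantling in 50-70% of cases by 7 h at 29°C, with UAS-only controls almost unaffected. The cause is unknown, so for brain axons this is only a suspicion. I'll cross the driver to our background strain now, alongside the first crosses, and stain everything together. If those brains also retain axons, my next move is a backcross or another glial driver, screened alone before it meets shibire.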